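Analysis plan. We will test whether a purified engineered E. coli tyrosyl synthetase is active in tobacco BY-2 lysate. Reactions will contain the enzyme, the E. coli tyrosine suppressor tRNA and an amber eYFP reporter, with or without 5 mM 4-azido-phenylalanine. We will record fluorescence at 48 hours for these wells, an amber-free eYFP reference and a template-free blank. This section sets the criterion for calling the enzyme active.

We will add reactions lacking only the synthetase. In this lysate, the tRNA and analogue give readthrough without added enzyme, so a signal that disappears without analogue cannot establish activity.

After blank subtraction, we will calculate (C − H)/R, where C is the complete reaction, H the reaction without synthetase and R the amber-free reference. If H is at blank level, the analogue comparison stands. If H matches C, we will record activity as unproven and titrate the enzyme from zero. We will call the synthetase active only if C reproducibly exceeds H.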